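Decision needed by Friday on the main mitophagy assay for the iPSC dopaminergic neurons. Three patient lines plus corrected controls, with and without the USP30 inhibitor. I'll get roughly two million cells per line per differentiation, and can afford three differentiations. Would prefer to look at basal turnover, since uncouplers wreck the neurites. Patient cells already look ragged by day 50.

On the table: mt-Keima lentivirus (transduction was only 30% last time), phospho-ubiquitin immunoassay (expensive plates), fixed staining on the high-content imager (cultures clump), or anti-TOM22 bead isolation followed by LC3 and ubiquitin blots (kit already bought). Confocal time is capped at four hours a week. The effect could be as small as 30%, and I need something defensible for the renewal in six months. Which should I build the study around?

Build it around mt-Keima. It is your only option that directly reports delivery to lysosomes, and its signal accumulates, which helps with low basal turnover. Thirty percent transduction is plenty for a single-cell readout, and sparse labeling makes clumpy cultures easier to analyze.

- Transduce replated neurons and measure around days 35 to 40, before the patient cells deteriorate. Start with three to seven days of inhibitor or vehicle.
- Use flow cytometry if you have 405 and 561 nm lasers. Plate three wells of about 150,000 cells per condition, dissociate gently, and aim for several thousand live, positive cells per well.
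- Flow loses neurites, so spend your confocal hours on those. Without a cytometer, stagger the differentiations and image about 30 neurons per condition, keeping each isogenic pair together. Keima must be read live.
- Set gates using bafilomycin, with a sacrificial deferiprone or uncoupler well as the positive control. Stain a sister well for TH.
- Analyze by isogenic pair and differentiation, without counting cells as replicates. Three pairs across three rounds may be marginal for a 30% effect, so name one primary comparison now. Inhibitor versus vehicle within lines is likely to have the most power.

Freeze spare pellets for a single phospho-ubiquitin run at the end, as independent evidence of pathway engagement. That is also my fallback if Keima fails, although basal levels may be near the detection limit, especially in PINK1 or PRKN lines.

I'd skip the TOM22 kit, because it needs too many cells, blots will struggle to resolve 30%, and the beads miss mitochondria already enclosed in autophagosomes. Keep the high-content imager for TH counts and neurite health.

Pilot the virus and dissociation on any spare neurons now, so troubleshooting doesn't cost you a differentiation.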